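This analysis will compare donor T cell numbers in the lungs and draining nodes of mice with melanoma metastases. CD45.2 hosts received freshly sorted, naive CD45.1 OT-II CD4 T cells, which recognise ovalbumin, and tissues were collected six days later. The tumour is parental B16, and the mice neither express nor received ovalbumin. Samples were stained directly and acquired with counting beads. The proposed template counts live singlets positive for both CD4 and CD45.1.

A hasty upward correction for missing CD4-negative donors would inflate these counts. Such cells are a concern when activated donors meet persistent antigen. A CD4 gate then drops a more cytotoxic, less polyfunctional subset, so donors must be defined by congenic marker first.

Here the cells were naive and their antigen is absent, so that stimulus is missing. We will keep the proposed template. For each tissue, we will divide CD4-positive, CD45.1-positive events by bead events, multiply by beads added, and divide by the fraction of tissue stained.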